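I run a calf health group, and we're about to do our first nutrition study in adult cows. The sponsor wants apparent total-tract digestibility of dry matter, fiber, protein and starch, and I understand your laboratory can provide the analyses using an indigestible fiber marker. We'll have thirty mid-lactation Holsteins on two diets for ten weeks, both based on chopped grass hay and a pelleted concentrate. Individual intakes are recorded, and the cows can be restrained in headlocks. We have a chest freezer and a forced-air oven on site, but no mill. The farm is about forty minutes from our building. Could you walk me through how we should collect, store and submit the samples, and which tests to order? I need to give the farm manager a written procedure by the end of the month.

Collect during week ten, freeze everything, and leave the drying and grinding to us.

1. For five days, record intakes and save 500 g of each fresh diet, hay and pellets, plus 10% of each cow's refusals.
2. During the last three days, take eight 200 g rectal grabs per cow, nine hours apart, to cover the marker's daily cycle. Keep the night rounds, since sampling only just after a once-daily morning feeding can understate fiber and protein digestibility on hay diets. Use fresh gloves and minimal lubricant.
3. Pool feces and refusals separately by cow, and feeds by type. Freeze immediately at −20°C, allowing space for 50 kg of feces plus feeds and refusals.
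4. Label with cow, diet, sample type and dates, and deliver together in coolers with intake records.
5. Order dry matter, ash, aNDFom, crude protein, starch and uNDF240om on everything, by wet chemistry.

Book ahead, as the marker incubation alone takes ten days.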